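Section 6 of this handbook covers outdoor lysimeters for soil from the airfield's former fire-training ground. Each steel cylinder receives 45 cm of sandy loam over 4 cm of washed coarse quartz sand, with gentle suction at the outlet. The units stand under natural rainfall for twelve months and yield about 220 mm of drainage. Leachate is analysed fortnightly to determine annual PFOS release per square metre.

The 4 cm of sand will drain, and its air-water interfaces could hold back PFOS for about 260 mm of drainage, which exceeds the whole run.

1. Size the bed before ordering, because thin layers matter. Breakthrough requires drainage D = L(θ + KA), with thickness L, water content θ, interfacial partition coefficient K and interfacial area A. Taking θ = 0.07, K = 0.15 cm and A = 43 cm⁻¹ gives about 65 mm per centimetre.
2. Repeat with K from 0.03 to 0.6 cm, because the estimate is poorly established.
3. Keep D below about a tenth of expected drainage, here 22 mm, so that leachate reflects the soil. This means replacing the sand with fine stainless mesh on a perforated plate.
4. Pack unsaturated, since saturated packing may produce a misleading early peak.
5. Check this unproven base with PFOS and bromide at rainfall rates, because a saturated flush conceals retention.
6. Extract any underlayer afterwards, including its pore water. Its PFOS has left the soil and counts as leached.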